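A hasty reader would call T cells useless if they failed to multiply on meeting tumour cells. Some of those T cells kill the tumour nonetheless. Division possibly needs extra stimulation that the tumour doesn't provide, so killing has to be measured directly.

Similarly, cultured cells built to light up on contact with disease-associated protein aggregates can stay dark when given affected brain tissue. Possibly the aggregates grow too slowly to persist in dividing cells. Each readout adds a hurdle that real positives needn't clear.

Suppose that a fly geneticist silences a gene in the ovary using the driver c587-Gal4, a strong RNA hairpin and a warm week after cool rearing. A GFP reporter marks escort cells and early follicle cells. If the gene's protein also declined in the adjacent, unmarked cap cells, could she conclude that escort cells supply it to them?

That inference treats a blank readout as proof of inactivity, although blanks also arise at the added hurdle. Silencing corresponds to killing here, and glowing to multiplying. Driver activity too faint to see can probably still silence a gene, so she could announce protein transport where none exists.

RNA interference with c587 does deplete cap cells, even in flies reared at 18°C and moved to 29°C only as adults. She should count them among the directly targeted cells. Testing transport requires a different driver, first shown by staining for a protein that stays within cells to deplete escort cells and spare cap cells.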